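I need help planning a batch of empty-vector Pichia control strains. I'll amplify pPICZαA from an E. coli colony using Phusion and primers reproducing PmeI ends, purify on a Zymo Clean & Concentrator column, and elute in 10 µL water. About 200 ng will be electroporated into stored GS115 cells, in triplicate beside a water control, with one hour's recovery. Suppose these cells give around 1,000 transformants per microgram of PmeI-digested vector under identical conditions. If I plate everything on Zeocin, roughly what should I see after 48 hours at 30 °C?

I'll start from the benchmark: 0.2 µg at 1,000 transformants per microgram gives 200 colonies, provided the PCR product behaves like digested vector. Primers reproducing the PmeI ends should give the same roughly 3.6 kb linear molecule, with AOX1 promoter homology at both ends and an intact Zeocin cassette. It will lack bacterial methylation and, with ordinary primers, 5′ phosphates, but homologous integration needs neither.

I do wonder whether skipping gel extraction leaves anything harmful. The column removes salts, polymerase, nucleotides and most primers, and eluting in water suits electroporation. Primer dimers or truncated products could remain and inflate the measured DNA, but they would have to make up half its mass just to halve the yield. That is unlikely with a reasonably specific amplification, and a little product run on a gel would reveal it. Carried-over circular plasmid and E. coli DNA should be minor, and the plasmid cannot replicate in Pichia.

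Could PCR errors disable resistance? With Phusion, I'd roughly estimate that a few percent to a tenth of molecules carry a mutation anywhere, and far fewer would have a damaged marker. That would barely move the count.

So I'd expect roughly 200 colonies per electroporation, or about 600 across the three, with twofold variation unsurprising and none or almost none on the water control. At 48 hours they will probably be small, and another day will make them easier to pick. That should be plenty for your empty-vector strains.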